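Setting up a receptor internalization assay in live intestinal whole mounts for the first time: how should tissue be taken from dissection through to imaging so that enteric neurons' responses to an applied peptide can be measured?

I'd stimulate live myenteric preparations, then fix and immunostain the receptor.

- Collect ileum into cold, carbogenated Krebs with 1 µM each of nicardipine and tetrodotoxin to limit contraction and endogenous peptide release.
- Open along the mesentery, pin on Sylgard, and peel away mucosa, submucosa and circular muscle.
- Recover at 37°C for 30 to 60 minutes.
- Bind 100 nM peptide for an hour at 4°C, wash, then warm separate pieces for 0, 5, 15 or 30 minutes. Include vehicle and antagonist controls.
- Fix pinned in 4% paraformaldehyde overnight at 4°C, then stain for receptor and HuC/D.
- Take confocal stacks at 63x and measure the intracellular fraction in about 30 neurons per condition, averaging by animal.

Without a validated antibody, use fluorescent peptide, which also allows live imaging.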